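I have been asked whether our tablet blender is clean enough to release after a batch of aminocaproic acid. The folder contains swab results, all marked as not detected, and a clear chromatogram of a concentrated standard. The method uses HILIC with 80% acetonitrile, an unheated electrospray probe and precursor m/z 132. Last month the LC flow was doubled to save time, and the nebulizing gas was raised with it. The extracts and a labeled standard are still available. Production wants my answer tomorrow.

I should hold the release and scan a standard through the column, looking at both 132 and 173. The latter is the acetonitrile adduct. On this probe, both of last month's changes could drive nearly all the signal there, so a dirty swab could read blank even with plenty of ions reaching the instrument. One transition cannot tell me that.

I'll record both absolute intensities while varying nebulizing gas and LC flow, then try strong drying. I shouldn't count on drying to restore 132, and cutting the acetonitrile much would cost me retention.

If 173 stays dominant, I'll use it as the precursor, with skeletal fragments, because simple solvent loss is less selective. I'll lock the settings and calibrate on area ratios to the labeled standard's adduct. If our procedure ties me to 132, both flows must come down.

This behavior isn't established for every amine, so performance in swab matrix decides. Spikes at a quantification limit below our residue limit must show accuracy within ±20% and a CV of at most 20%. Then I can rerun the extracts and judge the blender.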